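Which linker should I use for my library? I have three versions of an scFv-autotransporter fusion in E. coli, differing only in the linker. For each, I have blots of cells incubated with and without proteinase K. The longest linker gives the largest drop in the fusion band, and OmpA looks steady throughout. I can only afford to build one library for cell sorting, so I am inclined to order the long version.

Ranking by band loss could select the linker that damages the envelope most, leaving you with a library whose binders are inside the cells. Protease entering damaged cells can remove around half of a soluble periplasmic protein while barely affecting OmpA. That background varies by construct, so it could reverse your ranking.

Before ordering, probe the same lysates for SurA. For each linker, calculate treated divided by untreated signal for the fusion (F) and for SurA (S). Shortlist a linker only if F lies below its own S by clearly more than the replicate scatter. When the two fall together, you have no demonstration of display.

You can use 1 − F/S as a rough guide, but do not let it settle close rankings. It is unvalidated and assumes equal loss of internal scFv and SurA. Retest any version with low S at weaker induction.

Then perform immunofluorescence on unpermeabilized cells, including displayed and periplasmic controls. Favor the linker that combines excess fusion loss, well-preserved SurA and clear surface staining.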